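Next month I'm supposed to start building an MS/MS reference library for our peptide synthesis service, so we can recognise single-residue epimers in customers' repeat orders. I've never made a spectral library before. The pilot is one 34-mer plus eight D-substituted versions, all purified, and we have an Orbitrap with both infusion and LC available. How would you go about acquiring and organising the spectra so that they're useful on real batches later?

I'd build the library by LC-MS/MS under the method you'll use for real batches, and use infusion only to choose conditions. Epimers share fragment masses, so you are recording retention and reproducible intensity differences.

Infuse each peptide at about 1 µM in 50% acetonitrile with 0.1% formic acid. Try the two or three strongest charge states at normalised HCD energies of 15 to 30, plus CID if available. Keep the two conditions that best separate epimers relative to replicate scatter. Include the highest abundant charge, since a lower one can give a full fragment ladder yet hide the site. Start at 30,000 resolution, and fix the ion target and an isolation window covering the isotope envelope.

Then run all nine on a shallow gradient, in triplicate on three days, bracketed by the all-L reference. Average about twenty scans per peak, keeping precursor charges, fragment charges and energies separate. Save raw files and mzML, with one record per peptide and condition giving the D position, lot, settings, relative retention, and fragment means and standard deviations. Skyline plus a CSV file is enough.

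Normalise to total matched fragment intensity and compare selected fragments against a same-day reference, since overall similarity scores can match all nine. Look for gains in doubly charged y ions from cleavage one or two bonds C-terminal to each D-residue. This may not hold for your sequence, and sites near the ends may need retention alone. Finally, test blinded spikes at 1, 5, 10 and 25% to set thresholds, because minor coeluting epimers may be invisible. Allow an "unassigned" result, as you cover only eight positions, and expect each new sequence to need its own references.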